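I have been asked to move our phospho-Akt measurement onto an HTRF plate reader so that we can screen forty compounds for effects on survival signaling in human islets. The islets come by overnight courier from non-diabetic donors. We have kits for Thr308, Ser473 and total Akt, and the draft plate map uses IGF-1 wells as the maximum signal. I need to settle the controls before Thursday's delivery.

My whole assay window depends on those IGF-1 wells, and they may barely exceed vehicle. Shipped human islets are often resistant whatever the donor's health, partly because persistent mTOR/S6K1 activity inhibits IRS proteins. Neither extra ligand nor a sensitive reader repairs a block below the receptor. I should damp mTOR during stimulation.

After overnight recovery, I'll treat groups of 150 islets in serum-containing medium for 90 minutes at 37°C. They will get vehicle, 100 ng/mL IGF-1, the insulin sensitizer MSDC-0160, or both. I'll try the sensitizer at 10, 20 and 50 µM, and the lowest dose that clearly lifts both sites with IGF-1 will supply my high-control lysate. Each phospho signal gets divided by total Akt, then by that donor's vehicle ratio. Phospho-S6 relative to total S6 should drop.

The forty compounds need testing with and without IGF-1, or I could miss sensitizers.

Laboratories differ on this rescue, so Thursday is a pilot, including a brief ligand pulse after starvation. If IGF-1 alone proves dependable across donors, the draft controls can stay.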